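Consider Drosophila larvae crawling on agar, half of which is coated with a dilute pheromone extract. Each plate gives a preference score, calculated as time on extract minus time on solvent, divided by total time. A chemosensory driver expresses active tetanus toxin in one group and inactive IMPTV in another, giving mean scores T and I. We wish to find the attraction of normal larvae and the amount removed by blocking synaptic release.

Let B denote normal attraction. Expressing even inactive toxin can cost an amount c, so I = B − c. At comparable expression, active toxin adds a silencing loss s, giving T = B − c − s. Positive losses place I between B and T.

Subtraction gives s = I − T, but B remains unknown, and I underestimates it by c. Since c varies with conditions and may be zero, no fixed correction works.

Therefore measure B concurrently in background-matched larvae expressing neither toxin (UAS-TNT with the driver's empty landing site). Report B as normal, with Tukey intervals for B − I, I − T and B − T.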